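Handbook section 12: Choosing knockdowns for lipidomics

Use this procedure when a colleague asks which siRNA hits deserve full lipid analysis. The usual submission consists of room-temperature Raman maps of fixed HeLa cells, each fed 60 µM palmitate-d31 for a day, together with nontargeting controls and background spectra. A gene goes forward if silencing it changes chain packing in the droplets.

1. Prepare DOPC/DPPC-d62 standards in chloroform at ratios x = 0–8, every 0.5. This choice matters most, because every call depends on the ordered control droplets, which resemble nearly pure DPPC-d62. Palmitic acid-d31/oleic acid standards can miss their band entirely, and liquid, oleic-rich ones are too disordered.
2. Dry on calcium fluoride and read about ten positions per spot at room temperature to detect uneven mixing. Overlay contrasting droplets to verify coverage.
3. Crop to 2000–2300 cm⁻¹, remove slopes and normalize. Build y(x) by piecewise cubic Hermite regression with knots at 0, 2, 4, 6 and 8, so that scores can fall between standards.
4. Fit bright pixels by least squares to αy(x) + βb + γν + δ, keeping α and β nonnegative. The extra terms absorb background b and a baseline linear in wavenumber ν.
5. Mark droplets peaking below pure DPPC-d62 as out of range. Otherwise, a knockdown that increases order could look inactive.
6. Advance genes whose shifts exceed replicate variation, and review out-of-range cases separately. Leave composition to the lipidomics, because x only indexes order.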